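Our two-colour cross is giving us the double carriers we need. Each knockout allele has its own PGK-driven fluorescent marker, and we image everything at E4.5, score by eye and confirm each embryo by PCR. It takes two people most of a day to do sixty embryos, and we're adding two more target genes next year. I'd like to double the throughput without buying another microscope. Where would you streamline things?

I'd stop confirming every embryo by PCR, since that is probably where much of the hands-on time goes. First compare your existing visual calls with the PCR results, separately for each colour. If they agree closely, reserve PCR for ambiguous embryos and a random 10% of the rest, including some negatives. For scale, no errors in 150 embryos puts the error rate below about 2% with 95% confidence. Keep PCR wherever you must distinguish heterozygotes from homozygotes, because brightness is an unreliable guide to copy number.

Next, separate imaging from scoring. Put embryos in numbered drops or microwells on a glass-bottomed dish, and take brightfield and two fluorescence images with fixed settings, using saved positions if the stage is motorised. A single plane at 10x is often enough. A Fiji or CellProfiler routine can measure background-subtracted intensity and plot one colour against the other, leaving you to review only embryos between the four clusters. Set thresholds with wild-type and single-colour controls, and stay at E4.5, since PGK markers can be faint earlier.

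For the remaining PCR, lyse directly in plates in imaging order, use a multichannel pipette and premade mixes, and freeze the lysates so you can run several days together. One person can load the next dish while the other images. Time each step on one run, then try 120 embryos, to see whether collection becomes the limit.

Plan the new alleles now. PGK onset can follow the host gene, so check when the embryo strongly transcribes each new target. A late one might leave carriers dark at E4.5, so keep full PCR for each new line until its visual calls prove reliable. If the two extra genes will be in separate crosses, reuse the same colour pair and workflow. If all four will segregate together, check that your filters can separate four markers before making the lines, or preselect on two colours and multiplex the PCR for the others. Four unlinked alleles, each inherited with a probability of one half, give only one quadruple carrier in sixteen, compared with your likely one in four now. Making parents homozygous for any allele that is viable and fertile could therefore save more work than faster imaging.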